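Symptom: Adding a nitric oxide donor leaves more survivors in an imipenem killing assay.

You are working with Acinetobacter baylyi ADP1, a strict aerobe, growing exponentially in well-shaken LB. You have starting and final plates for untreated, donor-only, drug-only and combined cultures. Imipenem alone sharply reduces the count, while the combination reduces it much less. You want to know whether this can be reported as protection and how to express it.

Likely explanation: The donor is protecting the cells, and the ordinary comparison of counts is appropriate.

LB can mislead when the organism is metabolically flexible. Enteric bacteria such as E. coli appear to maintain proton motive force in rich broth through fermentation or alternative electron acceptors, so they can go on dying after nitric oxide inhibits their oxidases. A negative result with those organisms calls for the same dose in minimal glucose, an uncoupler control and a membrane potential reading.

Your organism depends on aerobic respiration and lacks that fallback. Such bacteria can be protected even in rich broth, as your plates suggest. There is no need to change medium.

Proceed as follows.

1. Convert countable plates to CFU per mL by dividing colonies by the plated volume in mL and multiplying by the dilution factor. Treat empty plates as below the detection limit.
2. Check your records to confirm that all arms had matching starting density, aeration and exposure time.
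3. Work out the surviving fraction for each culture as S = final CFU / initial CFU.
4. Inspect the controls. Untreated cells should have grown, and the drug alone should have killed well. The donor alone should not have reduced viability, because bactericidal nitric oxide can act synergistically with the drug. Note any pause in growth.
5. Compute log10(S of the combined culture / S of the drug-only culture) for each independent replicate. A value of 2 corresponds to a hundredfold gain in survival.
6. Plot the individual values with their mean and spread.
7. Report the result as protection of A. baylyi ADP1 from imipenem in aerated LB, giving both doses and the exposure time.

Keep the claim to survival, since colony counts alone do not distinguish loss of membrane energy from growth arrest.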